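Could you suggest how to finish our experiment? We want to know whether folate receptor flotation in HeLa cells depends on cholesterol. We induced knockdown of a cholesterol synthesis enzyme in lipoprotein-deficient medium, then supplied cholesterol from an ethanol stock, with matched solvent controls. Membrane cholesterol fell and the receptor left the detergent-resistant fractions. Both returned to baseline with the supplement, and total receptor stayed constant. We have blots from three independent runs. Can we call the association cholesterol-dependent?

The usual approach is to confirm that cholesterol fell and accept rescue as evidence of its role, which can mislead when cyclodextrin does the depleting. That reagent can also extract phosphatidylcholine and sphingolipids, and added cholesterol may cover for their absence. Labs disagree on the extent, so check those classes if you ever use it.

You lowered cholesterol through its synthesis and replaced it from ethanol. Your cells never met an extracting agent, so go ahead with the ordinary analysis.

1. For each gradient, divide the receptor signal in buoyant fractions by its signal across all fractions, using unsaturated exposures. Do likewise for flotillin.
2. Plot those shares beside cholesterol per milligram of membrane protein for control, knockdown and supplemented cells, showing all three runs.
3. Include the total receptor blot to show that the protein redistributed.

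You can report that the receptor's association with detergent-resistant membranes is cholesterol-dependent under these conditions. Whether that association affects folate uptake is a separate question.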